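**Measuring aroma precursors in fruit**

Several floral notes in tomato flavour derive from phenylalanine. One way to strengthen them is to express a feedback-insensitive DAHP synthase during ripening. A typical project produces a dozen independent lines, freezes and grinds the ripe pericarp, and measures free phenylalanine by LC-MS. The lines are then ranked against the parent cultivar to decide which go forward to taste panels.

Separate the methanol–chloroform extract's phases with cold 1% 2-amino-2-methyl-1-propanol at pH 10, and resuspend the dried upper phase in 80% methanol containing 1 mM NaOH. Such lines may accumulate arogenate, about half of which becomes phenylalanine when plain water is used. Readings can rise severalfold and distort the ranking. Resolve the compounds by zwitterionic HILIC and integrate only at the phenylalanine standard's retention time, because arogenate also yields phenylalanine ions inside the spectrometer. The bias is known from limited leaf data, so compare water and alkaline extractions in your fruit.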